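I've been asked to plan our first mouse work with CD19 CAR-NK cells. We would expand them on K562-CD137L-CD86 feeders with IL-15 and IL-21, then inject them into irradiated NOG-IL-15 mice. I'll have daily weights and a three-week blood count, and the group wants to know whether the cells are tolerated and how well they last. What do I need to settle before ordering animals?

Most people would harvest straight from cytokine medium and dose the full cohort. But unmodified NK cells grown this way make these mice lose weight a day or two later, drastically with certain donors. I could end up with sick animals and wrongly blame the CAR.

For unmodified cells, washing and withholding cytokines for the last 2–4 days prevents that without costing persistence. Ours are engineered, so I need a small pilot first.

I'll split one donor's CAR-NK culture on day 11, wash and rest half, and keep the remainder supplemented. On day 14, both halves will get identical washes. Three groups, all given 0.9 Gy four days earlier, will receive rested cells, the same number of unrested cells, or vehicle. I'll take baseline weights, weigh daily for at least three days under our humane endpoints, and count circulating cells at three weeks.

If every group holds its weight, resting is optional for this donor. If only unrested recipients drop and the rested cells persist, I'll write the rest into our protocol.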